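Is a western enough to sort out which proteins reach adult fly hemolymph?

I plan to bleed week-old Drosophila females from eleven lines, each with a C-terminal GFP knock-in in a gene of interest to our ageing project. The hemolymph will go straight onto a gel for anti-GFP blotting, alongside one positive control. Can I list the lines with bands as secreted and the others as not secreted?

Best answer: An empty lane can't earn the label "not secreted". With unenriched larval hemolymph, these blots overlook roughly half or more of tagged proteins known to circulate. The figure for adults may differ, so measure yours. Blot several established circulating proteins, with the same tag and load as your candidates, next to an untagged line, and count how many lack a band of the expected size. Your lone control shows only that the blot ran properly. If many known proteins are absent, list your blanks as inconclusive and test them another way before discarding any.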